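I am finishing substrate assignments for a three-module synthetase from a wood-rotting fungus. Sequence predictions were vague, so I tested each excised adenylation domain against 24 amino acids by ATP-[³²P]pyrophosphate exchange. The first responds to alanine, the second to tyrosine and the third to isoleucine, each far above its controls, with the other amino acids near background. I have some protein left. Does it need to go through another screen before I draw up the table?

No, your present data are enough for the table. A second screen by hydroxylamine trapping matters when a domain is silent throughout, because effectively irreversible adenylation cannot return label to ATP. All three of yours labelled ATP strongly and selectively, so their reactions evidently reverse.

Subtract the blanks and report 100 × net signal / highest net signal separately for each domain. Enter alanine, tyrosine and isoleucine as provisional assignments, and describe the percentages as endpoint rankings. Then continue with your normal checks against carrier loading and the peptide's composition.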